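When does a support stop being a bystander? A peptide sensor fixed in charged protein fibres can fail after stripping and refolding in low salt. Its emptied pocket probably sticks to the surrounding scaffold, so it stays dark even when fresh peptide arrives.

Similarly, beads bearing lead-binding DNA collect several metals in dilute buffer, whatever the DNA sequence. Backbone and bead supply so many incidental sites that retention exaggerates recognition. Both systems have a large surface that nobody intended to take part.

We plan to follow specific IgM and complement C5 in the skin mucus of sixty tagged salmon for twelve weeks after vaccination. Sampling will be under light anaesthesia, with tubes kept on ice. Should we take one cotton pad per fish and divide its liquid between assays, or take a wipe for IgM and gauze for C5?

Either way, dilute protein must soak into a solid and leave again, and many feeble attractions can add up to a firm hold. The absorbent is our scaffold or bead, and probably binds protein. Cotton would understate both targets and could hide the earliest response.

Take the second route. Uniform collection does not guarantee recovery: wipes preserve specific IgM but lose C5, gauze does the reverse, and cotton loses both. Confirm this for our brands.

1. Split scraped mucus from spare fish into 300 µL aliquots.
2. Load 0.45 µm filters containing each material, leaving one empty.
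3. Spin at 13,000 × g for ten minutes at 4°C.
4. Assay both proteins, and choose for each the material closest to the control.
5. Collect on separate pieces, and never pool their filtrates.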